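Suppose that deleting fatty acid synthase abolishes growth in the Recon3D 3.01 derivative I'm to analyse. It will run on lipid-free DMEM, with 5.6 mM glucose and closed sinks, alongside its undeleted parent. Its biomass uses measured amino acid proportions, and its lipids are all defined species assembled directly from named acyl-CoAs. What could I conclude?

I'd be interpreting a zero from a network cut off from artificial supplies. That can mislead when the objective calls for a placeholder that nothing real produces. Stock Recon3D 3.01 fails on this medium whatever is deleted, because its three Rtotal acyl groups depend on a triglyceride source. It needs an acyl-CoA pool and links among the three forms.

But that failure requires generic chains in biomass, and this derivative has none. Its lipids come straight from real acyl-CoAs, so there is no placeholder to connect.

I'd therefore read the comparison in the ordinary way. If the parent grows and the deletion doesn't, I'll report that this model predicts fatty acid synthase to be essential without external lipid.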